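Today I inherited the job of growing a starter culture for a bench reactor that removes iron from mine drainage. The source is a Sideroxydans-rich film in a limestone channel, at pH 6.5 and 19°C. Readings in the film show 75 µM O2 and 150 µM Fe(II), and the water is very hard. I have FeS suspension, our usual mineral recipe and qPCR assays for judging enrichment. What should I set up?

I need to work out where the cells will end up. Soft agarose would hold them in a band with much less oxygen and dissolved iron than the channel provides. Liquid lets them move, but their oxides drag them down, and if FeS covers the floor they settle where oxygen is almost gone.

So part of the floor must be free of FeS. I will set 1–2 mL of plain 0.5% agarose medium in a 10 mL tube, then cast 0.5–0.8 mL of FeS agarose along one side at about 45°. The uncovered base becomes a shelf. Over it goes 4 mL of liquid, with air in the headspace because oxygen drops on the way down.

Our usual recipe also needs changing to match the channel's Na, K, Mg, Ca, pH and alkalinity.

I cannot assume this design transfers to mine water. Before inoculating, I will follow shelf chemistry in blanks for two weeks, varying plug size or liquid depth toward 75 µM O2 and 150 µM Fe(II). My qPCR samples will come from the shelf.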